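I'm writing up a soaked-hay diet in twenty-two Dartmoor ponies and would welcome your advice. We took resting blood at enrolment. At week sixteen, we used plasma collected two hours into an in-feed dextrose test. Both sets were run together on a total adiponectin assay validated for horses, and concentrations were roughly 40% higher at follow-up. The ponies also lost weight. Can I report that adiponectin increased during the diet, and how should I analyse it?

Your sampling times would matter if you had measured high molecular weight adiponectin or its share of the total, since both climb within two hours of a glucose meal. You measured total adiponectin, which appears stable over that period, so the test is not a plausible explanation for an increase this large.

Proceed with the data you have. Calculate week sixteen minus enrolment for each pony, use a Wilcoxon signed-rank test, and present the median difference with its confidence interval. If that supports an increase, report it as total adiponectin and give both collection times in your methods.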